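Does a faint signal mean that little is there? The immune receptor Siglec-1 grips sugars on its own cell, and these can hide it from an antibody. Removing the sugars brightens the staining, as though the cell had made more receptor.

In oat grain, some cell layers barely stain for the wall polysaccharide xylan until they are treated with alkali, which probably removes obstructing acetyl groups. In both cases, the probe reports only what it can reach.

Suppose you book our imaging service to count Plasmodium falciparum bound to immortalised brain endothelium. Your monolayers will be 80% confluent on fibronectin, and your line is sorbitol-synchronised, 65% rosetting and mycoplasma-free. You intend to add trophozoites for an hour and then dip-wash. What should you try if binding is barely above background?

The surface you are testing also has close companions, and these can keep it from its target. Rosetted red cells probably act like the sugars or acetyl groups, with endothelium as the excluded probe. An adhesive line could be labelled a nonbinder.

Unlike those coverings, this one is hard to remove usefully. Broken rosettes reassemble, magnetically purified cells clump, and heparin may inhibit the adhesion you want.

We suggest getting parasites onto the monolayer before rosettes develop. Add unpurified rings at 5% parasitaemia and 1% haematocrit, in 500 µL of heparin-free endothelial medium per well, and coculture overnight until pigmented. They hold on weakly, so remove the chambers and invert the slide on supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Not every lab sees a gain, so bring us a one-hour trophozoite slide, washed identically, for comparison.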